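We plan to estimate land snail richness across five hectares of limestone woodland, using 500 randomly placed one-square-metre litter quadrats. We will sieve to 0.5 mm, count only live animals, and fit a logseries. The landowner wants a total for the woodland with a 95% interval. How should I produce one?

Overlooking tiny species is the familiar concern, but your fine sieve deals with that.

What matters more is that most of your target lies outside your sample. Any such estimate is uncertain both in the number of things missed and in the parameter used to predict them, so its variance must depend on how much was examined.

Your quadrats cover 1%. The formula you will meet first, Fisher's species-count variance, ignores this when evaluated at woodland size and settles at α ln 2. Expect the real standard error to be three to five times what it gives, so the landowner would be promised false precision.

Work from your s species and n snails instead. Test the logseries fit, then solve s = α ln(1 + n/α). Multiply n by the area ratio, 100, to get N, and calculate S = α ln(1 + N/α). Set U = S − s, x = n/(n + α) and X = N/(N + α). Then

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Report S ± 1.96√Var(S), noting that it assumes a logseries throughout and excludes clumping.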